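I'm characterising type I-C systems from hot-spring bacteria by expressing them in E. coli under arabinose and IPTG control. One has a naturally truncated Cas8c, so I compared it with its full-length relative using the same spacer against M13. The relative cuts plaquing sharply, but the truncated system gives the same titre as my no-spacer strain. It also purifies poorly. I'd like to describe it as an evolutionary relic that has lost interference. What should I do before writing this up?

Test transformation first. Poor purification doesn't prove inactivity, and plaques can hide weak interference, presumably through repeated reinfection.

Induce both systems and the no-spacer strain before making cells competent. In three independent batches, electroporate about 10 ng each of empty, target and escape-mutant plasmids separately. Calculate log10(empty efficiency/target efficiency), minus the no-spacer value. A reproducible reduction means activity, provided the escape plasmid transforms normally. Report undetectable interference only if the confidence interval includes zero and excludes roughly 0.5, a provisional margin. Supporting evidence is thin and comes from type I-E, so include a known weakened control.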